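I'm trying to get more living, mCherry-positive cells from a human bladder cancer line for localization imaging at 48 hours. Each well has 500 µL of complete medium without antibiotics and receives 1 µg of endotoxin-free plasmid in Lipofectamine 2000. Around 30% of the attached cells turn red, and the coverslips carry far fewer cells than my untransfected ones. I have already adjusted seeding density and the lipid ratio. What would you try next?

I would block apoptosis directly. Much of the cell loss after lipofection can depend on caspases, and neither of your adjustments inhibits them. An inhibitor can leave you with considerably more cells and a larger red fraction.

1. Make 50 mM Q-VD-OPh, a pan-caspase inhibitor, in DMSO.
2. Give each well 1 µL, for 100 µM, 20 minutes before transfecting.
3. Add the complexes on top, and keep the drug present until imaging. Any replacement medium needs it too.
4. On the first attempt, run triplicates at 10, 30, and 100 µM, with DMSO-matched and untransfected controls.

Coverslips hide detached cells, so judge the outcome in parallel wells by pooling the supernatant with the trypsinized layer. Using an exclusion dye, calculate total cells × fraction alive × fraction of live cells that are red. Choose the smallest dose with the full benefit. Reduced PARP cleavage would confirm the mechanism.

Few lines have been tested, so yours may respond differently. Skip this approach if your protein's localization depends on caspase activity.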